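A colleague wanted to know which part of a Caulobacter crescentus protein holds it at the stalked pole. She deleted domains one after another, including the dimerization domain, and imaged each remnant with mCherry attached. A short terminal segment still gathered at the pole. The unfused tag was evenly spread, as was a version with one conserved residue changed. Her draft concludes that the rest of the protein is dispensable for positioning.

This conclusion could erase a real requirement for dimerization. Nominally monomeric mCherry may pair the segment in place of the missing domain, and her controls show only that the sequence is necessary. The precedent is narrow and comes from E. coli, so she should check in her own cells. She needs matched fusions to monomeric superfolder GFP (V206K) and its dimerizing variants (V206A and N149Y), at similar abundance, with free-tag controls. Polar V206K foci would support her draft. Foci confined to the dimerizing fusions would make the segment sufficient when dimerized.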